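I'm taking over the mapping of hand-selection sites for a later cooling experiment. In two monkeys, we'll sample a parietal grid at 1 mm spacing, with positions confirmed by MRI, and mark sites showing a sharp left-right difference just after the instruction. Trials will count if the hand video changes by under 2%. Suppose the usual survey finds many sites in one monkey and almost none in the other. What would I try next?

Everyone would suspect a misplaced chamber, but the MRI confirmation deals with that.

I'd be comparing two subjects as if meeting the same standard made their behaviour the same. A standard only says how far each may stray. One can wander randomly within it while the other deviates in step with the task, and only the second adds a consistent signal to the measurement.

That makes me question the rich map as much as the empty one. Its owner might make a slight movement whenever a particular hand is called for, and my sites might be registering that. I could waste weeks hunting for their counterparts in the stiller monkey, then cool tissue chosen for its response to a twitch. Real individual differences are possible too, and two animals couldn't prove the movement account.

Before adding penetrations, I'd test whether instruction-specific movements are slipping under the 2% line. That means saving continuous motion measures for both hands from the first session, with references taken before the cue. I'd fit a cross-validated linear discriminant to each monkey's accepted trials, predicting the instructed hand from motion across cue and delay, and judge it against shuffles. I'd also see whether either hand moves around the time of the neural burst.

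If only the richly tuned monkey has informative motion, its sites get labelled possibly movement-related. I'd accept the early burst as a marker of selection sites only after finding it in an animal whose motion doesn't betray the instruction.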